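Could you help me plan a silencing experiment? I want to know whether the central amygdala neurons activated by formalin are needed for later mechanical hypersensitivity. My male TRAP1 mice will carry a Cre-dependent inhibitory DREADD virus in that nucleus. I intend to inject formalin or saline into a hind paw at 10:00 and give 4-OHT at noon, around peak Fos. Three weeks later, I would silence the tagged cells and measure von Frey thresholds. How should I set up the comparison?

Your DREADD will be expressed in neurons whose Fos promoter is active while 4-OHT is available, whatever activated them. At two hours, even paw saline adds tagged cells in these mice, so noon dosing risks silencing neurons that respond to any injection. By five hours, saline tagging is near baseline and formalin tagging remains well above it.

Compare thresholds with and without silencing in both groups, treating mice as the replicates. To make that comparison informative about formalin, keep the 10:00 paw injections and move 4-OHT to 15:00 for both groups.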